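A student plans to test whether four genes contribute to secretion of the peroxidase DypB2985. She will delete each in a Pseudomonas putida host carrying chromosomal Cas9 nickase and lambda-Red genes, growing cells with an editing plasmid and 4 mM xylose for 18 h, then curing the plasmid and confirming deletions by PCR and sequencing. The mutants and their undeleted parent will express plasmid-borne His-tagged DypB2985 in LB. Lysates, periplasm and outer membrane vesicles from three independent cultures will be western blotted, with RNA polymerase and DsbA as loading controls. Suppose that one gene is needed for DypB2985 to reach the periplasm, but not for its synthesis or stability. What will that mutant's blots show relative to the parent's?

Let's follow the protein. It is made in the cytoplasm, crosses the inner membrane into the periplasm, and can then be packaged as the outer membrane buds. If we block the crossing while leaving synthesis and stability intact, the enzyme stays in the cytoplasm and both downstream compartments lose their supply.

We might worry that the chromosomal Cas9 nickase and lambda-Red genes alter peroxidase levels. But parent and mutant both carry them, the editing plasmid has been cured, and the expression cultures are in LB without the xylose induction. Any residual burden should be small and shared. To mislead us, it would have to mimic or bypass a transport defect in just one strain, and we have no reason to expect that.

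We should also consider cytoplasm leaking during periplasmic extraction, which could put trapped enzyme into the mutant's periplasmic lane. It would take substantial lysis to erase the difference, and probing that fraction for RNA polymerase would reveal it. A faint residual band is the more likely consequence.

So we expect the mutant's whole-cell lysate to show a DypB2985 band about as strong as the parent's, perhaps somewhat stronger if the parent exports an appreciable share. Its periplasmic band will be absent or much weaker, and its vesicle band will fall with it. RNA polymerase in lysates and DsbA in periplasm should be comparable between strains. That pattern shows a failure to reach the periplasm, with the vesicle loss following as a consequence.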